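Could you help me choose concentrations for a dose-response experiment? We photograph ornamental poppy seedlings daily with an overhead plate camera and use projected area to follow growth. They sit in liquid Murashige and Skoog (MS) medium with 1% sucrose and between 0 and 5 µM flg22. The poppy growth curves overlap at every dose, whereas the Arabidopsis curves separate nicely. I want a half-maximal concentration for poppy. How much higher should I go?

Test the medium before raising the dose. In poppy, 1% sucrose can conceal the growth reduction caused by flg22. A camera depends on that reduction just as a balance does, so overlapping curves could come from plants that perceive the peptide perfectly well. Arabidopsis is inhibited even with sugar present, and its curves only establish that your stock is active.

1. Start fresh seedlings on solid MS for two to five days. These plates may keep their sucrose.
2. Prepare liquid MS with vitamins at pH 5.7 in two versions, with 0% and 1% sucrose. Keep the MS strength equal.
3. Transfer seedlings to 24-well plates at 500 µL per well. In each medium, give at least eight seedlings water and at least eight 5 µM flg22.
4. Image for five to seven days at 23–25 °C with 16 hours of light daily. Refresh neither medium. Support for the sucrose effect is narrow and does not fully separate sugar from medium replacement, so matching this matters.
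5. Weigh the seedlings at the end, since overlapping or tilted leaves can distort area. For each medium and run, percent inhibition is 100 × (1 − mean treated weight / mean mock weight). Check that area tells the same story.
6. Repeat independently, then run your dilution series in the medium that gives healthy mocks and consistent inhibition, most likely the one without sucrose.

Your imaging needs to resolve a modest change, because poppy at this dose may end up only about a quarter lighter. If both media give flat results, look for a reactive oxygen burst in roots with Amplex Red. For now, do not fit a half-maximal concentration or report that poppy needs more peptide than Arabidopsis.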